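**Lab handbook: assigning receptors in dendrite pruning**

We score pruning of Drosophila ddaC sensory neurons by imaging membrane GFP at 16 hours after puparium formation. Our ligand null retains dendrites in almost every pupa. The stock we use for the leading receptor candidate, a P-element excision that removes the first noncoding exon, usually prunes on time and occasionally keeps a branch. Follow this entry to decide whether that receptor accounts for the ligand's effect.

1. **Map the excision against all isoforms.** An intact coding region may supply enough receptor for pruning, whatever the stock label says.

2. **Blot early pupae, preferably body walls.** Include wild type and any confirmed null to identify background bands, and check which products the antibody detects. Transcript levels cannot establish protein loss.

3. **Unless the excision proves null, get a true null before ordering other candidates.** This is the decisive step. Delete the coding region and verify protein loss, because a simple frameshift may spare an isoform.

4. **Image the new null, the excision, the ligand null and wild type together.** Count affected neurons and measure retained dendrite length, since frequency and severity can differ.

5. **Repeat with another marker and over a deficiency.** These checks guard against labeling artifacts and background mutations.

6. **Build double mutants only if the null remains milder, and use that null.** Enhancement of a leaky excision cannot distinguish shared from parallel pathways. Matching nulls remove the need for a redundant receptor, though a co-receptor remains possible.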